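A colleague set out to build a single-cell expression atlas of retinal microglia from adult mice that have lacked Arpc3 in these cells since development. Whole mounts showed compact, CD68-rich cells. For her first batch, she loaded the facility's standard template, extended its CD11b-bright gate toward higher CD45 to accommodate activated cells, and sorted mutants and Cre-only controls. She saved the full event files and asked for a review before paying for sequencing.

Sorting CD11b-bright cells with extra room for CD45 suits inflammation, but here it risks omitting the most altered microglia. Following developmental Arp2/3 loss, reactive cells can remain CD45-low while one population loses much of its CD11b. Sequencing cannot recover cells sent to waste.

She should reopen the files, select live CD45-positive singlets, and exclude CD3, CD19, Ly6C and Ly6G if they were stained. She should then examine the full CD11b range against a fluorescence-minus-one control. If the CD45-low band divides, low/(low + high) for each mouse estimates the share at risk, and both markers' intensities should be recorded per gate.

For the atlas, she should sort all live CD45-positive cells and identify them afterward, watching for a cluster with low Itgam, low homeostatic genes, and high Apoe and Ms4a7. That profile alone would not establish origin.

The pattern rests on one knockout model and may not hold in retina. She can check by scoring CD11b in retinal sections among IBA1-positive cells, once IBA1 is validated against nuclear PU.1.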